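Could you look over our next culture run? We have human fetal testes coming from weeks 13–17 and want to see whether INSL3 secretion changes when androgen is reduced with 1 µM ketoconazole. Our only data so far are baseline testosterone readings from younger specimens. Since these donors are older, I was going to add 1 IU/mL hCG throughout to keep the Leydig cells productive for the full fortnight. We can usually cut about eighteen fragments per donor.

Your older tissue should not need that support. It normally releases enough testosterone on its own to show inhibition, whereas hCG throughout could counteract the drug and leave you with no deficiency to study.

Assign six fragments to vehicle and six to ketoconazole, both with 0.1% DMSO and without hCG or LH. Use the remaining six for 1 IU/mL hCG alone, as a stimulation control. Exchange each 40 µL hanging drop completely every two days, and pool all seven harvests from each fragment.

Run testosterone and androstenedione by LC-MS/MS before looking at INSL3. Express suppression as 100 × (1 − treated/donor's mean vehicle value), pairing your tests by donor. Plan for a testosterone decrease of a third or a little more. Outcomes elsewhere are inconsistent and the masking is poorly characterised, so make sure you see that decrease. If it is marginal, test several doses with cord morphology, cleaved PARP and BrdU checks.

INSL3 may well hold steady at these ages, which could reflect either lower androgen sensitivity or incomplete suppression.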